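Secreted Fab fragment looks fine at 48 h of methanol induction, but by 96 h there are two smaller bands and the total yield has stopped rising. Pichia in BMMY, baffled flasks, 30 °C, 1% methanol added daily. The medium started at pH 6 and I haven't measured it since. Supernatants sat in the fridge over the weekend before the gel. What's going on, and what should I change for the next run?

This is most likely proteolysis in the culture. By 96 h at 30 °C, stressed and dying cells release vacuolar proteases, so the Fab may be clipped as fast as it is made. Drifting pH, usually downwards, can make that worse, as can starvation between methanol feeds. Clipping in the fridge is the next possibility, since the 96 h sample would contain more protease. If the gel was non-reducing, the bands could also be unpaired chains at about 25 kDa.

To tell these apart, run the 48 and 96 h samples reduced and non-reduced, and blot for each chain if you can. Bands below the size of the intact chains on the reduced gel mean clipping, whereas extra bands that merge with the normal chains point to poor pairing. Measure the pH of the leftover supernatant too. Next run, boil one aliquot in sample buffer immediately and refrigerate another for the weekend to see what storage contributes.

For that run, I'd induce at 20 to 25 °C, add 1% casamino acids as a competing substrate, and use 200 mM phosphate at pH 6, checking and correcting the pH daily. Feed 0.5% methanol twice a day and fill the flasks to only 10 to 20% for aeration. Run one flask the old way and another with the new conditions at pH 6.5 to 7, since the best pH depends on the protease. Sample daily and harvest when intact Fab peaks, probably at 48 to 72 h, although cooler cultures may peak later. Spin the harvest cold, add 1 mM PMSF and 5 mM EDTA, and purify or freeze it that day. Leave out the EDTA if you use a nickel column.

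If clipping persists, map the cut by mass spectrometry and try a pep4 strain such as SMD1168, or a yps1 knockout if it falls at basic residues. If you need material now, simply harvest at 48 h.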